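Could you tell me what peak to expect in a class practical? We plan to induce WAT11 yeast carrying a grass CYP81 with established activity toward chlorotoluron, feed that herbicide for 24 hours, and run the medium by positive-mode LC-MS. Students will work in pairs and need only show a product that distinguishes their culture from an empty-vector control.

A day in live cells gives an initial product time to be consumed, and your substrate has an aryl methyl group. Hydroxylation there makes a primary alcohol, which can continue to an acid. With pinoxaden, that can leave no alcohol to detect.

To spoil your practical, though, the later steps would have to remove nearly all the hydroxylated product. Chlorotoluron is known to leave it detectable in day-long CYP81 cultures, which makes it a useful positive control.

Expect hydroxy-chlorotoluron at about m/z 229.074, which is 15.995 above the parent. Keep your schedule, and have the students overlay that ion's traces from the two cultures.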